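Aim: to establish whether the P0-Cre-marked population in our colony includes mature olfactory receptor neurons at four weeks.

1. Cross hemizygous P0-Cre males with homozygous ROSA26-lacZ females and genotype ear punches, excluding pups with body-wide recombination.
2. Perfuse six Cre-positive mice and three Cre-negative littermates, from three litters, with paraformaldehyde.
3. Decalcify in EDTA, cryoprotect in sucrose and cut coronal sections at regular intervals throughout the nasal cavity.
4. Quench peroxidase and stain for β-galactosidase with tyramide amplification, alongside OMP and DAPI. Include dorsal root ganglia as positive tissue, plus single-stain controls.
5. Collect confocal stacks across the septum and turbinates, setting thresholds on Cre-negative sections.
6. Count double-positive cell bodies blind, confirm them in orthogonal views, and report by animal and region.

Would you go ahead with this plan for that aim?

The claim at stake is that some cells marked by P0-Cre are mature olfactory receptor neurons, so I am looking for ways a convincing double-positive cell could be spurious. Olfactory ensheathing cells are an obvious candidate, because they can carry this label and wrap OMP-positive axons closely. However, those bundles lie in the lamina propria, and counting nucleated cell bodies in orthogonal views should exclude them. The same check addresses labelled supporting cells pressed against neurons within the epithelium.

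Tyramide could amplify endogenous peroxidase activity or nonspecific antibody binding, but quenching and thresholds from Cre-negative littermates cover both, along with autofluorescence. Its deposits spread only a short distance and are unlikely to fill a neighbouring cell body. Single stains address bleed-through. Endogenous galactosidase activity would matter with X-gal, whereas antibody detection targets the bacterial protein. EDTA decalcification is gentle on antigens, and the ganglia show that detection works, with labelled ensheathing cells likely to provide further reassurance within the nasal sections themselves.

What those controls cannot tell me is when or where Cre acted. Germline or very early recombination is handled by excluding pups with body-wide recombination. The transgene might still be expressed in placode-derived progenitors or in the neurons themselves, which would undermine a claim of neural crest origin. But the aim asks only whether the marked population in this colony includes these neurons, and a neuron labelled by either route belongs to that population. Patchy labelling could cause a miss, although regular sections throughout the cavity in six animals make that unlikely unless the cells are very rare.

None of these risks seems large enough to justify altering the work. OMP is an appropriate maturity marker, and the imaging and controls address the realistic ways of assigning the reporter to the wrong cell. I am fairly confident that the design will answer the question as it is posed, and I would go ahead as planned.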